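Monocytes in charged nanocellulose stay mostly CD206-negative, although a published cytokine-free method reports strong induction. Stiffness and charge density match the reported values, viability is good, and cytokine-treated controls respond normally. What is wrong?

My best bet is that your fibrils carry the wrong charged group. Phosphorylated nanocellulose can induce CD206 strongly without cytokines, whereas carboxylated or sulfated fibrils can leave most cells negative at similar stiffness and charge. Gel sold as "anionic" is usually carboxylated, so check yours against the method. Your controls show that the cells can express CD206 and that you can detect it, provided they went through the same gel and harvest.

If the group differs, try 0.5% (w/v) phosphorylated fibrils with about 0.84 mmol/g phosphate. To keep dilution minimal, mix one volume of 10× PBS into 19 of gel, then one volume of concentrated cells into 20 of that mixture. The mechanism is unclear and the effect may not hold for every supply, so compare it with your current gel on day six, adjusting solids to match stiffness at 37 °C.

If the group already matches, I'd consider these causes:

- The medium differs. Induction doesn't require serum, so match the base medium and supplements. If the method uses serum, match the type, concentration and heat inactivation, and try two lots.
- Cell density, feeding or timing differs. Sparse cells and complete medium changes dilute secreted factors. Try the reported density and double it, use half-medium changes, and read on the reported day and three days later.
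- The starting cells differ. Adherence-purified preparations carry lymphocytes and platelets that bead selection largely removes, and donors vary widely. Match the isolation method and use fresh cells from three donors.
- The material differs in counterion, fibril size or purity. Endotoxin can suppress CD206 without killing cells, so check TNF in 24-hour supernatants and try another batch if it is raised. Use a glucan-blocking buffer for LAL testing, since cellulose can give false positives.

To narrow these down, cross two media with two densities, in gel and on plastic, keeping a cytokine control. Rescue in both formats points to culture conditions. If CD206 appears on plastic but stays low in gel, focus on the material. Compare median fluorescence as well as percentages, because gating on unstained cells can give much higher positivity.

If nothing helps, ask the authors for some of their gel and medium to test alongside yours. If you simply need CD206-positive macrophages, use 25 to 50 ng/mL M-CSF for six days, then 20 ng/mL IL-4 for 48 hours.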